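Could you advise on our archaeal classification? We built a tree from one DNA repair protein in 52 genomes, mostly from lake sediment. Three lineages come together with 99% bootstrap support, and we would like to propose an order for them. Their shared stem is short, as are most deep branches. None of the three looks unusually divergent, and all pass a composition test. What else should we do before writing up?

The usual first move is to discard the fastest taxa and rebuild. Your group could survive that and still be spurious, because the remaining faster lineages may pull together, leaving yours united by residues they never changed.

Build a divergence ranking that does not depend on your topology. Score each protein for unique substitutions where all but one or two sequences agree. Next, create 100 random sequences with your alignment's length and average composition. Analyze each separately with your data by parsimony, using 20 random addition orders, and log where it lands. They tend to land on divergent branches.

Most importantly, strip out any tip or group drawing at least 5% and start again, for around four cycles. That cutoff is only a rule of thumb, so use ranks once few taxa remain. Finish by rescoring with each surviving lineage's slowest representative.

If your three stay at the bottom, postpone the order until other genes or shared indels support it. If membership cuts across divergence and known function, and withstands model and sampling changes, accept it provisionally.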